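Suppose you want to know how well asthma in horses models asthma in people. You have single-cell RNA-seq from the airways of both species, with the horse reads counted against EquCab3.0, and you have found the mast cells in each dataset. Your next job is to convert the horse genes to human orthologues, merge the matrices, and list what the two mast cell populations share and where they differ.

Convert by symbol, and you may conclude that horse mast cells lack tryptase and express a kinase instead. That is because their tryptase appears to be annotated as RET, at least in one release. So first read the cluster's strongest markers and question any odd name. Pull its protein from your reference and align it with human tryptases. Real RET has about 1,100 residues. A close tryptase match of about 275, with the catalytic histidine, aspartate and serine intact, is strong indirect evidence of mislabelling. Correct that mapping, and only then merge.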